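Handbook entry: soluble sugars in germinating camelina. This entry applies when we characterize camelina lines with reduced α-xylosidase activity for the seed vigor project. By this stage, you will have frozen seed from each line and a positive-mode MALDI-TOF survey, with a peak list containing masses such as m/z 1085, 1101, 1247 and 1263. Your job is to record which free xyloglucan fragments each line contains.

1. Leave peaks 16 Da above sodium adducts unassigned. Swapping sodium for potassium adds 15.974 Da and oxidation adds 15.995 Da, which routine MALDI-TOF cannot separate. Entering "potassium" could erase a major product from the record.
2. Extract in 70% ethanol, centrifuge, dry the supernatant and redissolve in water. Omit glycanase, which would release fragments from the wall. Include an unmodified standard to reveal oxidation during handling.
3. Run high-resolution LC-MS with negative electrospray, because deprotonated ions carry no metal. Look for 1061.341 and 1223.394 and their oxidized partners, 1077.336 and 1239.389. Search for the partners even when the lighter ions are missing, since they may dominate.
4. Fragment the heavier ions to locate the oxygen. A cross-ring loss of 136 Da, replacing the normal 120 Da, puts it on the reducing-end residue. Without usable fragments, mark the entry tentative.
5. Integrate each form separately against sucrose, if sucrose is stable. Molar proportions need standards because ionization may differ.
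6. Check every line, because the direct evidence comes from germinating Arabidopsis mutants and may not extend to camelina.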